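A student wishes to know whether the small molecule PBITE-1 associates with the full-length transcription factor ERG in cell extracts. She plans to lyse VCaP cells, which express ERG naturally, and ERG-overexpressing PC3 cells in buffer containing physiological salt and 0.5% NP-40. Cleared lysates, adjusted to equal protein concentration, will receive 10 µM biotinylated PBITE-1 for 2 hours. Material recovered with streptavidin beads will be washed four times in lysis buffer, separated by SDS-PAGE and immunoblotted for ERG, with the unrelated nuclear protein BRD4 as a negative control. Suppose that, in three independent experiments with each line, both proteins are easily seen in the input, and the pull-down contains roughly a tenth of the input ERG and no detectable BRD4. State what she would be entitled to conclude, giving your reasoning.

Affinity pull-downs work most simply with soluble proteins that remain dispersed, have little attraction to the matrix and hold their ligand through washing. ERG is a DNA-binding protein with disordered regions and several partners, so those assumptions deserve examination.

The first risk is that ERG sticks to the beads or precipitates regardless of the compound, since no probe-free sample measures this. To explain the result, background would have to retain a tenth of the input through four washes in salt and detergent. As a rough estimate, background from cleared lysate under these conditions is around a percent or less. Recovery at both endogenous and engineered expression levels argues against an overexpression artefact, and the absence of BRD4, itself extensively disordered, argues against general trapping. Stickiness peculiar to ERG is not excluded, but is the less likely explanation.

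The second risk is that ERG is carried down by DNA or another protein. Bulk chromatin capture should also bring down some BRD4, so it is improbable. A specific bridging partner remains possible, but would still count as association in an extract, which is the question posed.

Finally, the bait includes biotin and a linker. These are unlikely to capture so much ERG by themselves, although they could alter the affinity of the parent compound.

She can therefore reasonably conclude that biotinylated PBITE-1 reproducibly associates with ERG in extracts of both lines, with selectivity over BRD4, provided that the band runs at the size expected for the intact protein in each line. She cannot claim direct binding, an affinity, selectivity across the proteome or engagement in living cells. A biotin-linker control and competition with excess free PBITE-1 would confirm that capture belongs to the PBITE-1 portion of the probe, while direct binding would require purified ERG.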